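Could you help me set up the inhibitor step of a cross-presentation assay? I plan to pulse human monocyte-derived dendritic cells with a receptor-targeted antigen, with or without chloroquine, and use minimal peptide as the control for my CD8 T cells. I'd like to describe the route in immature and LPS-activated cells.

Stain the restricting allele and viability after drug or vehicle, matching your assay's dose, duration and activation. Chloroquine can lower MHC-I here despite normal peptide responses, though evidence covers just one HLA-A2 exposure. If staining falls, first try subsaturating peptide matched to your antigen response.

Include a proteasome inhibitor, and run everything with and without 100 ng/ml LPS alongside antigen. LPS can make a DC-SIGN-targeted antigen's presentation proteasome-dependent, but yours needs testing.

For each state, attribute inhibition to processing when staining, viability and peptide responses hold. Otherwise, require independent evidence.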